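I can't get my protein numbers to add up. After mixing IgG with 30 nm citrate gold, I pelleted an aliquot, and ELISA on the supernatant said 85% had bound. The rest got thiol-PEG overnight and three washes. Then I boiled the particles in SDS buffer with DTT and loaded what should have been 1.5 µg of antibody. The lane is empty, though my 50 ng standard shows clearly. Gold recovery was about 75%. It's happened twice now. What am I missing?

The thiol-PEG probably displaced your antibody, which left in the washes. Excess thiol competes for the gold and overnight can leave adsorbed IgG undetectable. Your 85% was measured before that step, and gold loss can't explain a thirtyfold shortfall. Not every preparation loses its antibody this way, so check by running equal amounts of gold from before and after PEG, plus the concentrated PEG supernatant.

1. If IgG moves into the supernatant, it's displacement. Try about 1 µM PEG for 30 minutes, or attach the antibody covalently through a sulfur-terminated linker such as OPSS-PEG-NHS, then measure retention again.
2. If all lanes are empty, it may never have bound, since losses to plastic count as binding in your ELISA. Run a gold-free control and use low-binding tubes.
3. If that control shows no loss, suspect poor elution. Use fresh 100 mM DTT at 95 °C for ten minutes, and test intact particles on an anti-IgG dot blot for retained antibody.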